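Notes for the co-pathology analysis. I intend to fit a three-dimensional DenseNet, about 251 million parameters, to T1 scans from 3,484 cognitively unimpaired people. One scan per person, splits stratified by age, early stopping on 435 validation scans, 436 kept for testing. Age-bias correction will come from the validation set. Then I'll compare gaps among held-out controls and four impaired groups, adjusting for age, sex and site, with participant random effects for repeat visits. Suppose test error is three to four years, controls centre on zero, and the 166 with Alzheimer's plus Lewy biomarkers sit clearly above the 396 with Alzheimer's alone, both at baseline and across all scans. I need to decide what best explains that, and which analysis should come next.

Having 251 million parameters for 3,484 scans makes overfitting worth considering, but your untouched test set measures its practical cost. An error of three to four years with controls centred on zero shows useful generalisation. Both Alzheimer's groups are unseen and scored by the same network, so memorisation has no obvious way to favour one. Even with a rough individual gap spread of five years, the standard error of their difference is only about half a year.

The correction learned in unimpaired people might transfer imperfectly to patients. However, a shared offset cancels between the two Alzheimer's groups, your age covariate absorbs residual linear age bias, and any rescaling changes the size of the contrast without creating it. Site adjustment handles the main scanner offsets. Finding the difference at baseline also argues against repeat visits or selective dropout producing it.

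What need not cancel is disease stage. The co-pathology group could include more people with dementia or heavier tau burden, and this could explain an appreciable share of the gap. That would still be a real structural difference, but it would change how much you attribute to Lewy pathology itself.

The best explanation is that people with both biomarkers have more age-like structural change, most likely greater atrophy, than those with Alzheimer's alone. I would next refit that contrast with CSF amyloid and tau measures, then add cognitive stage separately, since worse cognition may itself result from co-pathology. A persisting difference would support a Lewy-associated contribution beyond measured Alzheimer's severity. Follow that with regional volumes to locate the change and a group-by-time model with participant slopes to test whether the gap widens, which a higher average across visits does not establish. Retraining a smaller network is a low priority.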